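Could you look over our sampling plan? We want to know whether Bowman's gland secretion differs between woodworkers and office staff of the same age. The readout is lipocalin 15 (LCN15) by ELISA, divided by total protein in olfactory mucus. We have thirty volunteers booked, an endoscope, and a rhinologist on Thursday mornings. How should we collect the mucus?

Most people would have the rhinologist guide a sponge into the olfactory cleft. That yields abundant protein, but probably mostly from respiratory mucus, because olfactory mucosa is deep and patchy. Use a head-down lavage instead, and expect roughly tenfold more LCN15 per unit protein.

With each volunteer kneeling, forehead on the floor, instill 1 mL of 37°C saline into one nostril. After one minute, have them stand, catch the drainage, and snap-freeze it. Dividing by total protein cancels the dilution. The evidence is limited, so confirm that your ratio far exceeds that of respiratory mucus.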